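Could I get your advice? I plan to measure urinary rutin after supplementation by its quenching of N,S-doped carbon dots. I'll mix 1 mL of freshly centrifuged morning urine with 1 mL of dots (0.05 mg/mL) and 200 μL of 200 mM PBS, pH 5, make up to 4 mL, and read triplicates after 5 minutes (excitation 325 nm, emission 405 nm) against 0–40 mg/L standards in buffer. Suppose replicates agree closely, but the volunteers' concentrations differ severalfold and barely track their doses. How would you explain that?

Close replicates tell me that the pipetting and reading are consistent, so the differences belong to the urine samples. People do vary in how they absorb flavonoids, but I'd first ask how much rutin could be there. Very little is absorbed intact. Gut bacteria remove its sugars, and what reaches urine is mostly phenolic acids and small amounts of quercetin conjugates. Intact rutin should be far below your mg/L calibration range.

What else would move the signal? Urine makes up a quarter of your cuvette, and at that dilution it still absorbs appreciably at 325 nm, reducing the light reaching the dots. That looks just like quenching. Other constituents may quench the dots directly, while urine's own fluorescence near 405 nm pushes the reading the other way. Centrifuging removes none of these dissolved compounds, and buffer standards account for none of them. Morning urine also varies severalfold in concentration, which fits your spread.

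You could check this with pre-supplement urine, read with and without dots, along with its absorbance at 325 and 405 nm. I'd expect substantial apparent rutin before anyone takes a dose. Standard addition would correct the slope, but it would still count background quenching as rutin. To follow uptake, measure the metabolites by LC-MS/MS in timed collections.

Most likely, your numbers reflect differences in each volunteer's background urine composition, and they shouldn't be reported as rutin concentrations.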